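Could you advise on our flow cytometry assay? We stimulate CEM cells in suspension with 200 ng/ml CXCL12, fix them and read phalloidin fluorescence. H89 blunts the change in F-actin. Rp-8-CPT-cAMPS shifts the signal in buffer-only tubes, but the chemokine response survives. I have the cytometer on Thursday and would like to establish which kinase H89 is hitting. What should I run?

Spend Thursday on a CXCL12 dilution series, because PKA remains a candidate. Your Rp compound must compete with cAMP, which CXCL12 raises within seconds in CEM cells, partly through calcium and despite signaling through Gi. Activity confined to buffer-only tubes fits an overwhelmed antagonist.

Run 0, 25, 50 and 200 ng/ml, each with vehicle or your present antagonist concentration. Subtract each treatment's own buffer value. Look for inhibition around the fourfold dilution, wherever vehicle still responds clearly. That would only suggest competition, so follow up with a PKA biosensor and the anchoring inhibitor Ht31.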